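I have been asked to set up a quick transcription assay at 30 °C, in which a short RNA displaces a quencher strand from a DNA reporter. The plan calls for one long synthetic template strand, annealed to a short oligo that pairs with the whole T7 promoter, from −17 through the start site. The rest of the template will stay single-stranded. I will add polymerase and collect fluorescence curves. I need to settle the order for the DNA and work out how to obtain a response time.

An oligo annealed at a T7 promoter makes me think about which strand is left whole. When an oligo supplies only the upstream part of the promoter and meets the rest at −12, it leaves a nick. If that nick is in the non-template strand, transcription is slower than with a template nick, and displacement at 30 °C takes about twice as long. For such a switch, I would keep the non-template strand continuous and check both placements.

My oligo, though, covers the whole promoter. It runs straight through −12, and so does the template opposite it. The non-template strand is short, but neither strand is broken within the promoter. This is the ordinary way to transcribe a short RNA from synthetic DNA, and a continuous template is right for it. Splitting the template would only introduce a nick where there is none.

That leaves me with the routine procedure.

1. I will check that the long strand contains the complement of the promoter and of the intended RNA, in the correct orientation, and that the short oligo pairs across the full promoter.
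2. I will mix the two strands, heat them and let them cool so that they anneal.
3. I will combine the annealed DNA with transcription buffer, nucleotides and reporter, bring the mixture to 30 °C and read the baseline.
4. I will include a sample without polymerase to show any background opening of the reporter, and a fully opened reporter to define the top of the scale.
5. I will add the enzyme and record fluorescence until it levels off.
6. I will read off the onset delay and half-time, and report them with the DNA, enzyme and reporter concentrations, since the times depend on those loads.

There is no alternative nick placement to test. I will order the single long template and the short promoter oligo exactly as planned.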